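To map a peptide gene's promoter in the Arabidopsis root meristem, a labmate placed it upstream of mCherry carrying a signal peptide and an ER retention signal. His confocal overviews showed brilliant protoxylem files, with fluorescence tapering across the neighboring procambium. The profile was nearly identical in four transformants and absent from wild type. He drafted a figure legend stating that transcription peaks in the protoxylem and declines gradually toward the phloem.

ER-targeted mCherry is not always confined to the ER, and any free fraction can move through plasmodesmata into cells that never made it. A sharp expression boundary can thus look like a smooth gradient. Transformants sharing one construct would reproduce the effect, while wild type reveals only autofluorescence.

The legend needs evidence from within the procambial cells. He should zoom in, raise the exposure to suit them, and capture thin slices through their nuclei, judging each file in turn. If the protoxylem shows a network around dark nuclei while the procambium shows nuclear and cytoplasmic fluorescence fading with distance, movement is the likely explanation. He should then call the procambium a probable recipient, without claiming that it is entirely silent. Clear ER signal there would support expression, provided it was not inherited through division. Fluorescence that ignores cell edges would suggest optical bleed.

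Finally, he should repeat the map with the same promoter driving ER-targeted YFP or a bulky tandem reporter. If the taper disappears at matched sensitivity, it was probably an artifact.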